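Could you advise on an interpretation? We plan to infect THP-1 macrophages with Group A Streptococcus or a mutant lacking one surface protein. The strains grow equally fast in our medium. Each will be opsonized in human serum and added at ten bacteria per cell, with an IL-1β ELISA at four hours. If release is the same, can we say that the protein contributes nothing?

Most people would ask whether the mutant grows poorly, but your matching growth rates answer that. My concern is that two quantities can feed your one readout, so a surplus of one can cover a shortage of the other. Software that locates a small image on a tissue slide has this trouble: its score rewards a mix of glass and tissue as well as true correspondence, so a wrong position can win.

Your extra quantity is the number of bacteria ingested. Macrophages can take up more of a deletion mutant, especially after opsonization. If release follows load, twice the uptake would hide half the activity per bacterium, and you would dismiss a protein that matters.

Equal input does not guarantee equal intracellular dose, so the contribution would remain unresolved. Measure uptake and IL-1β for both strains, with and without opsonization. Allow 30 minutes of uptake and an hour in antibiotics, then wash, lyse and plate, keeping parallel wells for cytokine. Release can be independent of ingestion, and opsonization can itself lower it, so blame uptake only with support from matched intracellular loads or a verified cytochalasin D block in both strains.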